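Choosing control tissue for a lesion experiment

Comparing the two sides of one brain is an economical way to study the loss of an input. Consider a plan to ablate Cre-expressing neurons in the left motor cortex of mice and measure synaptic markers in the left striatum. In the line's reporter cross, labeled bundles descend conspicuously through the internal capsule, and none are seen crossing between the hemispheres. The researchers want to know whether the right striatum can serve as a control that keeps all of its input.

That choice assumes that the neurons have no crossed projection, which a reporter cross cannot establish. Conspicuous bundles say little about the visibility of fine axons traveling alone, and labeling in both hemispheres conceals which side supplies any given branch. If crossed fibers exist, the lesion will also remove input from the control tissue and may shrink the measured difference.

The assumption should first be tested in unlesioned animals. A strong Cre-dependent viral label, different in color from the reporter, is injected into the left cortex only. With a red reporter, 200 nL of AAV2-CAG-Flex-ArchT-GFP and a wait of three to four weeks make a practical start. Injections should include large ones and together cover the planned lesion. Once green somata are confirmed to be reporter-positive and limited to the correct layer and side, the callosum, right cortex and right striatum are searched in consecutive sections.

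Green branches in the right striatum call for separate sham-operated controls, even if the midline appears empty. How often reporters overlook such pathways is unknown, so each line needs its own check.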